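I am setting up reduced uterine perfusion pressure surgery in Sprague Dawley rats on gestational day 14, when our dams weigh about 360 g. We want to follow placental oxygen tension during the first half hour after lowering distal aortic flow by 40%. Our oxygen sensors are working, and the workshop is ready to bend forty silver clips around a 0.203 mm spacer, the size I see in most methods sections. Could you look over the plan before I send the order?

Change the order to a few clips at 0.43 mm, with others at 0.38 and 0.48 mm. The customary gap nearly closes the aorta on placement. Even 0.23 mm removes roughly 85% of distal flow, so your sensors would be recording severe ischemia. The 40% associated with this model does not describe immediate aortic flow.

The 0.43 mm starting size rests on limited, older calibration, so check it in pilot dams:

1. Fit a transit-time flow probe downstream of the clip site, between the renal arteries and the iliac bifurcation.
2. With anesthesia steady, record for ten minutes, apply the clip, and record for five more.
3. Compute each dam's percentage reduction as 100 × (1 − flow after / flow before).
4. Go wider if it exceeds your target and narrower if it falls short. Move in small steps, since flow responds nonlinearly.

Then order the full batch. If any dams recover from surgery, check hindlimb function, fetal survival and blood pressure, because the wider clip may not produce the usual hypertension.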